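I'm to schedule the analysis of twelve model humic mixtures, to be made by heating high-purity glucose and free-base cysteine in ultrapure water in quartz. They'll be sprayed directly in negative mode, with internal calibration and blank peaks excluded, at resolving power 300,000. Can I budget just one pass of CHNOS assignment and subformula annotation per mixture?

Drift across twelve runs would be most people's worry, but internal calibration covers that.

I do notice that I'm naming things by one measurement, which lets coinciding species pass as one. An RNA that overruns its stop can similarly match another's length and be credited to the wrong start site. In natural organic matter, ions containing P, Cl or F can apparently sit beneath CHOS peaks, and subformula filtering discards the losses that would betray them.

That requires elements in the sample that the search omits. Glucose, cysteine and water supply only C, H, N, O and S, and heating can't create others. My search covers them all. I'll book one pass per mixture, assign CHNOS formulas and filter as usual.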